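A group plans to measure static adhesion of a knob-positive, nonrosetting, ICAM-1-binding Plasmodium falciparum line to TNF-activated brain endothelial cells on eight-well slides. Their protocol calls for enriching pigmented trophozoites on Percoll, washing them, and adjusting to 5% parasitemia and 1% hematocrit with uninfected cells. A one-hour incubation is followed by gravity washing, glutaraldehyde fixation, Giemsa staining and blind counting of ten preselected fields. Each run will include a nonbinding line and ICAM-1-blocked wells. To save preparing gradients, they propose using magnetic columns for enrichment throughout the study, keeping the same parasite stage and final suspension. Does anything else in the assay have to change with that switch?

Percoll separates mature infected cells by their lower density, while a magnetic column retains them through their hemozoin. Both therefore recover the pigmented stages that display PfEMP1. For the switch to mislead despite a clean nonbinding line and good ICAM-1 blockade, it would have to change which infected cells reach the wells, or carry along something that alters specific binding.

Knobs are one candidate, since a magnet collects knobby and knobless cells alike. But so does Percoll. Gelatin flotation selects for knobs, and it was never part of this protocol, so no selection step is being lost. Rosettes could complicate column recovery and counting, but this line does not form them. Magnetic capture also needs no antibody, bead or enzyme at the red cell surface, leaving little reason to expect damage to the adhesin. A preference for older, more heavily pigmented parasites is limited by their keeping the stage the same.

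Columns can also retain free hemozoin, which could stimulate endothelium. Here, though, they are harvesting trophozoites rather than rupturing schizonts, then washing them and diluting with uninfected cells. The endothelium is already activated by TNF, and one hour allows little time for additional ICAM-1 expression. Loose pigment is also distinguishable from an intact infected cell after Giemsa staining, so it is unlikely to inflate the counts.

Any difference in enrichment purity is absorbed by the adjustment to 5% parasitemia and 1% hematocrit, leaving the same cell load to settle and be washed away. Because columns will be used throughout, preparation method cannot be confounded with a comparison inside the study. They can make the switch and leave the rest of the assay unchanged.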